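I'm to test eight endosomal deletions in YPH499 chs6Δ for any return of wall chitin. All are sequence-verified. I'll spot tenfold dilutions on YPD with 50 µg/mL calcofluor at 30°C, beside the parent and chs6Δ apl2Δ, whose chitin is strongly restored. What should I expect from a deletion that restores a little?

Wrong genotypes would be the usual fear, but sequencing covers that. What bothers me is that only a strong responder vouches for the test. Anything below a detection threshold reads as background, so "less" gets recorded as "none". In blood tests for tumour cells, directly labelled antibodies pass validation on brightly staining cells, then miss most of the dim ones.

My apl2Δ control is the bright cell. I expect a modest suppressor could grow just like the parent, and I'd wrongly cross it off.

More dye won't safely fix this, since YPD with 100 µg/mL can inhibit trafficking mutants that have no extra chitin. I'll keep 50 µg/mL and switch to synthetic complete medium, where cells reportedly make more chitin, probably lifting weak suppressors into view. Each litre must include 100 mL of 0.7 M potassium phosphate, pH 7.0, or the dye precipitates. The evidence is thin, so I'll pilot the plates first: chs6Δ apl6Δ should show partial inhibition, while chs6Δ apl1Δ should be spared.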